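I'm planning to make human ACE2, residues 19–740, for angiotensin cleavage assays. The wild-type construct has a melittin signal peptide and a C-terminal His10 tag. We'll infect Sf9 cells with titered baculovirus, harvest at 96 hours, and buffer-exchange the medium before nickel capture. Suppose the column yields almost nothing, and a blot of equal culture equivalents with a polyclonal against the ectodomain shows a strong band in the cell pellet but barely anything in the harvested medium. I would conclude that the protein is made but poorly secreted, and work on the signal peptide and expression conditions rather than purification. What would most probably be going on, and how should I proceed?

I first want to know whether this blot really reports where the protein is. Equal culture equivalents remove the usual trap of comparing concentrated cells with dilute medium. A polyclonal against the ectodomain should still detect protein that has lost its tag, so tag clipping cannot explain the empty medium. Insect medium can strip nickel, but the buffer exchange addresses that, and the shortage is already visible before the column.

Could the construct be secreted and then stay attached to the cells? Residues 19 to 740 stop just short of the transmembrane helix, and the melittin sequence replaces the native signal peptide appropriately. The neck region allows dimerization, but I see no reason for it to anchor the protein. Destruction in the medium is possible at 96 hours, when lysis releases proteases, although I would then expect some fragments on a polyclonal blot. A cross-reacting cellular protein seems unlikely to give a strong band at the right size.

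That leaves the ordinary explanation. ACE2 is a large glycoprotein with disulfides, and very late baculovirus expression peaks just as the host secretory pathway deteriorates. Much of the product can then accumulate inside cells, incompletely folded or aggregated. Since this ectodomain is normally secretable, I would expect that to be fixable.

So I think your reading is very probably right, and the protein is being made but retained, most likely through inefficient folding and export from the endoplasmic reticulum. Go ahead with the expression work as you propose. I would begin with small cultures at a lower multiplicity of infection, sampled at 48, 72 and 96 hours, then compare the gp64 or native signal peptide and try High Five cells if secretion stays poor. Choose the condition that gives the most ACE2 in the medium while viability is still high, and leave the purification unchanged for now.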